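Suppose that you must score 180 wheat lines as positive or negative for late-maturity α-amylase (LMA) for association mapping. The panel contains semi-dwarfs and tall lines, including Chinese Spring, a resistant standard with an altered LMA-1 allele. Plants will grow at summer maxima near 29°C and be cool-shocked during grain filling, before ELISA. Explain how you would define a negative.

Model answer: The tempting reference is a genotype whose altered gene is assumed to abolish a response. But damaging a gene may only weaken a process, so it can look absent in one test and persist in another. In mouse retina, an insertion disrupting Sema6a spares cells that a true deletion affects, probably because some function survives.

Chinese Spring's truncated LMA-1 protein lacks its catalytic site, yet here too the process can persist: the line can turn positive after a summer shock, possibly through other loci. Although warmth alone suppresses LMA in semi-dwarfs, warmth followed by a shock can amplify it and reorder lines. A raised reference would put susceptible lines in the negative class and blur the associations.

Because findings differ between laboratories, I would check for this with replicated shocked and unshocked controls. I would define negatives using Hartog and Janz, confirming in each run that they remain near their unshocked values while shocked susceptible tall and semi-dwarf controls read clearly higher. If so, a negative is any line below their shocked mean plus three standard deviations of log optical density, a convention needing local validation. Chinese Spring would stay outside that calculation.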